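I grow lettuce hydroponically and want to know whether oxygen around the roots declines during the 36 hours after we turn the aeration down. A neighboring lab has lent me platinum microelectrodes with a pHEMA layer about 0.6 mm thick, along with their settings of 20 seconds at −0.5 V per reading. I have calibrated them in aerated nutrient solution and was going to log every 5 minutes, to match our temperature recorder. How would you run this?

Take oxygen readings hourly. Five minutes sounds ample for oxygen to diffuse back, but these electrodes can give larger currents the more often they have been pulsed. Your 432 readings could lift the signal by around 40% and hide a real decline. The coating takes over half an hour to follow a change anyway.

To set a limit, multiply the planned pulse count by about 0.1% and keep the result below the error you can accept. Thirty-six pulses cost roughly 4%.

That rate is an uncertain guide, so rehearse for 36 hours without plants, in aerated, protein-free solution at constant temperature. Read at least three sensors hourly and three at any other interval you are considering. Plot the average magnitude from the final 5 seconds of each pulse against time. Your percent drift per pulse is 100 × slope × interval / first magnitude. Widen the spacing if the sensors climb or separate too much.

Finally, take air-saturated readings before and after the lettuce run. A gain suggests pulsing drift and a loss suggests fouling. The two can cancel, so matching readings cannot replace the rehearsal.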